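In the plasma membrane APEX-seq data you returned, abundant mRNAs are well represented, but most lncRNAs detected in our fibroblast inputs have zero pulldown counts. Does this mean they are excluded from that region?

No, those zeros alone don't show exclusion. The likeliest explanation is sampling: pulldowns recover little RNA, and most lncRNAs are scarce enough to drop out while abundant mRNAs remain. Many lncRNAs are also mainly nuclear, so they appear in whole-cell input without being available for labeling anywhere in the cytoplasm.

The quickest check is to bin genes by input abundance and compare the fraction of zeros for lncRNAs and mRNAs, ideally matching length too. Similar fractions point to a detection limit. If lncRNAs drop out more often, check their nuclear enrichment in fibroblast fractionation data.

For an individual transcript, estimate the expected count from its input abundance and the pulldown depth. Zero against an expected two means little, whereas zero against a hundred in every replicate suggests real depletion, provided comparable mRNAs are detected. Report the low-count cases as "not detected, localization undetermined".

To test exclusion from the membrane region specifically, compare against cytosolic APEX2 and start with several times more RNA. If cells are limiting, try 5 mM biotin-aniline, since the customary 0.5 mM probe limits yield and 5 mM biotin-phenol adds off-target RNA. It may not reveal more transcripts, so first check by RT-qPCR that recovery rises and specificity holds in your cells. Deeper sequencing helps only if the existing libraries have low duplication. For a few lncRNAs you particularly care about, smFISH with a membrane marker is the more direct route.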